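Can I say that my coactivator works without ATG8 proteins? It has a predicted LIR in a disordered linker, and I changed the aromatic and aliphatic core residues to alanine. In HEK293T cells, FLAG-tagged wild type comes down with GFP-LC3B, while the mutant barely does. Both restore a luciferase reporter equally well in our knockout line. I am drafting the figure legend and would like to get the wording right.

Writing "ATG8-independent" could dismiss an interaction your coactivator needs. A double-alanine mutant can lose LC3B yet keep most other paralogs, which may be enough to drive your reporter.

Make a second mutant lacking the core and its C-terminal flank. Start with positions −1 through +8, counting the aromatic residue as 0, and spare any localization signal. Then pull down wild type and both mutants with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Extract nuclei thoroughly, and blot for p62 to confirm that each bait works. Divide recovered FLAG by its input and by recovered bait, then compare with wild type.

Call a mutant binding-deficient only if every interaction seen with wild type is strongly and reproducibly weakened, with normal abundance, localization and turnover. Now repeat the reporter with both mutants. If only the deletion loses binding and activity, check that its other functions survive and confirm by depleting paralogs individually. If your alanine mutant passes the whole panel, keep it, since its activity then argues that this binding is dispensable.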